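Antibody staining is meant to show where a protein lies. Yet two antibodies can both miss a repeat protein that is detectable in denatured mouse tissue extracts. Each needs an accessible target, and the protein's shape possibly denies them one.

Similarly, two inhibitors can both make a fungal enzyme seem less necessary than deleting it reveals, perhaps because the strain admits too little of either. Methods with a common requirement can fail in unison.

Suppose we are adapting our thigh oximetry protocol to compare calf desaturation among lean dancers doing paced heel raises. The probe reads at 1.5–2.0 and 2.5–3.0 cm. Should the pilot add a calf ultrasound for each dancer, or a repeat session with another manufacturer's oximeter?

As the antibodies and drugs must reach their targets, every oximeter's light must reach muscle through fat. Slope methods largely remove thin pigment, but millimetres of less responsive fat probably damp both pairs in the thigh. Suspect the same in the calf, where it could make some dancers look less responsive. Agreement between pairs or devices cannot exclude this, so choose the ultrasound.

1. Record fat thickness at the probe site in every dancer.
2. Regress each pair's fall, from light exercise to exhaustion, on thickness. Treat a flat slope in a small pilot as inconclusive.
3. Compare total hemoglobin between pairs. A long-pair excess suggests layering.
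4. If falls diminish with thickness, report probable attenuation and include thickness in comparisons.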